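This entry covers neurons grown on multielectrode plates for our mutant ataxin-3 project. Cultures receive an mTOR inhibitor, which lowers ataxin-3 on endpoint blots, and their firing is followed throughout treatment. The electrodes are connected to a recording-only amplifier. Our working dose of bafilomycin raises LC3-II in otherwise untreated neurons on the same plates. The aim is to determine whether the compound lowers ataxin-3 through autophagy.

Use the standard inhibitor comparison. When electrodes deliver stimulation, the signs of a bafilomycin block can largely disappear, according to limited evidence, and the drug must be validated in cells harvested as stimulation ends. These electrodes only record, so that extra validation is unnecessary.

1. Treat cultures with compound or solvent, each with and without bafilomycin. These four groups separate the compound's effect from basal turnover.
2. Maintain the working dose throughout treatment, because washing it out could allow degradation to resume.
3. Check viability and lyse all groups together, since cell loss or unequal exposure can mimic clearance.
4. Blot ataxin-3 and LC3-II with a loading control. The LC3-II increase provides routine confirmation that bafilomycin acted.
5. Compare the compound-induced ataxin-3 loss with and without bafilomycin across independent cultures. A smaller loss supports lysosomal clearance, while an unchanged loss under a working block argues against it.
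6. Follow up any rescue with ATG7 depletion, because bafilomycin also inhibits lysosomal degradation unrelated to autophagy.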